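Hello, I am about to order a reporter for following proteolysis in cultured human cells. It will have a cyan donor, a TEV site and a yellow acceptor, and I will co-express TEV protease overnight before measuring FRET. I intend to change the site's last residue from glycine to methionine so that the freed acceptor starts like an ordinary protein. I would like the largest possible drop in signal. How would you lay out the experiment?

Keep the glycine, and insert FLAG directly after it. In Cerulean–Venus reporters in human cells, methionine at that position nearly abolishes cleavage, although the protease tolerates it in vitro. Glycine alone gives only partial cutting overnight, leaving more than half the FRET even at a high protease dose. Adding FLAG gives nearly complete cleavage with much less protease plasmid and preserves the freed acceptor. Order the Cerulean–Venus version with glycine and FLAG, transfect 100 ng each of reporter and protease plasmid in a 12-well plate, and measure FRET the next day against a reporter-only well.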